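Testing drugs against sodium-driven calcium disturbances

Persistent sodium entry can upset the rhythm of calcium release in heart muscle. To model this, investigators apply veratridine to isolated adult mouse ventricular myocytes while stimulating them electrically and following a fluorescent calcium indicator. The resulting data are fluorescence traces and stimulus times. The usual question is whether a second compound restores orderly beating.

The decisive choice is the veratridine concentration. At 1 Hz, about 20 nmol/L can evoke unpaced transients within minutes, while higher doses risk irreversible overload. Concentrations taken from voltage clamp may be a hundredfold or more too high, probably because intact cells amplify a small current by accumulating sodium, and then calcium, over successive beats.

Begin near 20 nmol/L in cells with a regular baseline. Adjust downward if hypercontracture develops, or upward in small increments if no events appear, until events persist in surviving cells. This starting value is only lightly documented and needs fresh titration whenever conditions change.

Expose each cell to control solution, veratridine, veratridine with the compound, and veratridine once more, each for longer than two minutes. Count unpaced peaks in a continuous record of the final 50 seconds. Fractional suppression is one minus the ratio of the mean count during combined treatment to that in veratridine alone.

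Recurrence after withdrawal argues against rundown, and reduction by a sodium channel blocker supports channel involvement. Neither establishes selective late current block.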